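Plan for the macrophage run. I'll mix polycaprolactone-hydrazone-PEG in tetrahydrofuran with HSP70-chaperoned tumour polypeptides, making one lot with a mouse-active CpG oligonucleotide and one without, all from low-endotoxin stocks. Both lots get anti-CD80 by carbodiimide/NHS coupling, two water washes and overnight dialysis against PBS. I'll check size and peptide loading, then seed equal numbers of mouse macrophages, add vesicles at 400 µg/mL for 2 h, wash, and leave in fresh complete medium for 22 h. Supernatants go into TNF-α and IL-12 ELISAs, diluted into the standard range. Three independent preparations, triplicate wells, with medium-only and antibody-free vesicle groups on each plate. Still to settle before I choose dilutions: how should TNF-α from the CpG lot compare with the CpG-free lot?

Mouse macrophages respond strongly to CpG through endosomal TLR9, and your carrier should deliver it there, with acidification cleaving the hydrazone and helping release. Two hours allows uptake, and internalised CpG keeps signalling after the wash, so you should collect plenty of TNF-α despite discarding the earliest secretion.

I did wonder whether 400 µg/mL could kill enough cells to distort the comparison. However, PCL and PEG are generally well tolerated, exposure is brief, and washing and dialysis should remove the tetrahydrofuran and coupling reagents. To erase a severalfold increase, the CpG lot would have to kill most of its cells early while the other spared them, which is unlikely with the same carrier.

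The other question is whether HSP70 or the attached antibody could stimulate so strongly that CpG adds nothing. Either may lift the baseline, but with low-endotoxin stocks they are unlikely to approach maximal secretion. Your medium-only and antibody-free groups will show how large that background is.

Expect clearly more TNF-α from the CpG lot, roughly severalfold as a planning estimate, with IL-12 moving the same way, especially if you measure p40. The CpG-free lot should sit at or modestly above medium alone. Since absolute levels depend on cell number and CpG loading, pilot one preparation with CpG supernatants at 1:5, 1:25 and 1:125, CpG-free supernatants neat, 1:5 and 1:25, and medium-only controls neat, then compare dilution-corrected concentrations.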